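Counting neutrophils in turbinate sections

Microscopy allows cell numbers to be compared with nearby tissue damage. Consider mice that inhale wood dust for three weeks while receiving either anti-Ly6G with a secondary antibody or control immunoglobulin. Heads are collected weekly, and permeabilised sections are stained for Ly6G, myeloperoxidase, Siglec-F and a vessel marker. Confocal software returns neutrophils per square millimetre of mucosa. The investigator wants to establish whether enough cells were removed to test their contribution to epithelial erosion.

Classify every neutrophil as Siglec-F+ or Siglec-F− before averaging any densities. Extended antibody treatment can suppress the former more dependably than the latter. A section may therefore look well populated even though one kind of neutrophil has almost vanished, and overall density cannot reveal which.

Score only cells outside vessels. Because injected antibody masks surface Ly6G, confirm identity with intracellular staining, myeloperoxidase and nuclear shape. Siglec-F alone is insufficient, as eosinophils also carry it. Set its threshold on sections stained with everything except that antibody.

Obtain one density per mouse for each class. At every collection, divide the treated mean by the corresponding control mean, subtract the ratio from one and multiply by 100. Present both results with confidence intervals beside the total.

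Erosion is then read against these two time courses. Continued damage does not clear a class that remained in the tissue, while reduced damage implicates the missing class without proving that it acted alone. Support for unequal depletion is sparse and varies between laboratories, so verify it locally, ideally with flow cytometry on companion animals.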